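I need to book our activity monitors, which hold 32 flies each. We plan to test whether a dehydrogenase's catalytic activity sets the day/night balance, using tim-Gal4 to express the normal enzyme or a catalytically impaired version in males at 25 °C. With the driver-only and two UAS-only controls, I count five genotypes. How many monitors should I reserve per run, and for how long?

Before counting, notice that all your treated groups share both a delivery process and a particular cargo, while the controls have neither. Whatever the process does will then seem to belong to the cargo. Chemists meet this when they feed acid and base into a dish to make a surfactant: the vortices look like its work, but persist when an ingredient needed to form it is omitted.

Your equivalent of the feeds is Gal4-driven protein production. If both enzyme versions shift activity, you might wrongly announce a noncatalytic function. The mutant cannot distinguish that from residual catalysis or a general cost of expression.

Unrelated proteins driven by tim-Gal4 can move the day/night balance with period and rhythm strength unchanged. Burden is only a suspected cause, but parental controls miss the effect regardless.

Reserve nine monitors, adding matched lacZ and luciferase lines, each with and without the driver. Run everything together for five days in light-dark and at least four in darkness. Call the shift specific only if the enzyme differs from both unrelated proteins and its parents, and catalytic only if it also differs from the mutant at comparable protein levels.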